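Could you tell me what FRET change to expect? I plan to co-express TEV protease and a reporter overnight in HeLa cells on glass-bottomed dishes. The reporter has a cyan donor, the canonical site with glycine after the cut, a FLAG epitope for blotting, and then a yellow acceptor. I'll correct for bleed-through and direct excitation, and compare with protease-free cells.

It is natural to expect a good substrate to be finished by morning, but that expectation comes from purified digests, and rules of thumb can flatter a setting where the reaction is harder.

In cells, the trouble arises when the site sits directly against a folded domain, which probably hinders the enzyme. Most of the reporter can then survive the night, and methionine after the cut makes matters much worse.

Your order of parts avoids this. You have kept glycine, and FLAG puts a charged stretch between the site and the acceptor. That arrangement is cut almost completely in HeLa cells, even with modest amounts of protease plasmid. Expect FRET to fall to a few percent of control, with the released acceptor preserved, and run the experiment as planned.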